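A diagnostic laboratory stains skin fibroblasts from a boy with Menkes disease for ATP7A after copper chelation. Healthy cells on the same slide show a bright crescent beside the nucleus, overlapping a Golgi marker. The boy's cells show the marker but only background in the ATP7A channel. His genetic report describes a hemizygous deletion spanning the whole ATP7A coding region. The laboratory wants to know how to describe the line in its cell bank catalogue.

**When can blank ATP7A staining mislead?**
It misleads when cells make the protein but cannot concentrate it in the Golgi, because dispersed ATP7A fades into background. A missense line with normal transcript therefore needs a Western blot before anyone claims degradation.

**Could that explain these cells?**
No. The boy's only copy of the coding region is deleted, so there is no protein to disperse.

**What should the catalogue say?**
It should list the line as ATP7A-null. The healthy cells show that the stain worked, and no further blot is needed.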